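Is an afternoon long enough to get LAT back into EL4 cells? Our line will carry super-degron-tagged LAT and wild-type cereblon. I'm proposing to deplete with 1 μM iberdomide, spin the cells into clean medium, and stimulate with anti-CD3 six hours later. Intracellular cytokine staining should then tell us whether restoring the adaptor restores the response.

It may be, but reconsider the concentration. With C-terminally tagged EGFP in EL4 cells, six hours after washout of 0.1 or 1 μM is just when the signal has slipped back, having risen at three. You could be stimulating cells that are short of LAT.

Try 10 nM. It removes EGFP at close to the same speed, and roughly 70% is back within three hours and still there next day. LAT needs its own check, since other proteins may differ. Expose cells to vehicle, 10 nM or 1 μM for six hours, wash them the same way, and measure LAT and a control protein separately at 0, 3, 6 and 24 h.

Why would a protein fall again after the drug is removed? The cause isn't known. Leftover drug, or drug released from cells, might restart degradation, but that is speculation. For EGFP, the low dose prevents the fall regardless.

If 10 nM removes enough LAT and is the only dose after which it stays back, use that for your stimulation.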